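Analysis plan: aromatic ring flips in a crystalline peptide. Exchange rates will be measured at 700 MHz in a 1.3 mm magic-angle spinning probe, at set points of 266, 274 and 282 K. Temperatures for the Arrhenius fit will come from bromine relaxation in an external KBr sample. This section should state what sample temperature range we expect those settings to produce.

T1 may indicate the full 16 K, yet the KBr shift may indicate only about two-thirds of that, with absolute readings about 10 K apart. Because findings vary between laboratories, we will measure both on our probe, anchoring the shift independently of T1 and comparing temperatures and spans separately. Agreement on both will let the calibration stand. Disagreement will prompt a neat methanol run under identical conditions, and we will provisionally use the span it supports and disclose the conflict. If no two methods agree, we will report the range of barriers across the scales.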